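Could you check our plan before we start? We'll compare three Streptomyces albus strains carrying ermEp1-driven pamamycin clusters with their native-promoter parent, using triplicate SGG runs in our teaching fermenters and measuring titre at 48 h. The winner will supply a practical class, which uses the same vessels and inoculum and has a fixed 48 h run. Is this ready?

You are ranking different strains at one shared endpoint, which tends to favour whichever happens to peak there. That misleads when the ranking is taken to represent performance under other conditions. With pamamycins the risk is real: ermEp1 replacements can start production at around 24 h instead of 12 h and keep it going for days, so promoter strength is no guide to timing, and a two-day test can miss the greatest eventual producer.

Your class, however, must also stop at 48 h. Anything a strain might make afterwards is unavailable to you. The delay may well occur, but if it costs a strain the comparison, it would cost the class product too.

Run the plan as written, and take the strain with the highest reproducible 48 h titre.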